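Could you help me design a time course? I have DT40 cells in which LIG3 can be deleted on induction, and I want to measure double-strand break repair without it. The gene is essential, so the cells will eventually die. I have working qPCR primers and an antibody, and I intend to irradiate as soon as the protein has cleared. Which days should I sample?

Sample daily through day 5, add day 3.5, and choose your irradiation time by enzyme activity. The band tends to persist beyond the onset of apoptosis, around day 4, whereas ligation is largely lost a day or two before that.

At each point, score apoptosis and make dialyzed whole-cell extracts from induced and control cells. Mix 0.5 to 2 µg with 50 ng of linearized, cohesive-ended plasmid in 20 µl of 20 mM HEPES (pH 7.5), 80 mM KCl, 10 mM MgCl2, 1 mM ATP, and 1 mM DTT. After an hour at 25°C, remove protein and run an agarose gel. The joined fraction is circles, dimers, and multimers divided by those products plus linear substrate. Under these conditions it chiefly reflects LIG3.

Irradiate when that fraction reaches its floor in still-healthy cultures, usually on days 3 and 3.5. Experience differs between labs, so establish this in a pilot.

Don't be surprised by normal repair. Living cells use LIG4 for most breaks and can use LIG1 for alternative joining. To study the latter pathway, disable canonical joining too.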